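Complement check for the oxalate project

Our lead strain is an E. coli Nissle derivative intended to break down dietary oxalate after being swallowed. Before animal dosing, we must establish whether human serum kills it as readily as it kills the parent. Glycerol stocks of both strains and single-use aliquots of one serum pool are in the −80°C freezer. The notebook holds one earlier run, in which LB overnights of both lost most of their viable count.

Test both strains after growth in M9 glucose as well as LB. Even an established probiotic can switch from dying to multiplying in serum when its growth medium changes.

1. Dilute washed starters 1:100 into each medium, including sensitive and resistant controls. Make M9 with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂, omitting iron and rich supplements to keep it minimal.
2. Grow for 16–24 hours at 37°C and match growth phases, so that only the medium differs.
3. Wash twice and resuspend at 10⁶ CFU/mL in PBS with calcium and magnesium, which complement needs.
4. Immediately mix 1:9 with active or heat-inactivated serum. Count at zero, one and three hours, and divide by the starting count. Ratios above one reveal growth.
5. If mice are available, assay washed fecal bacteria after five days of monocolonization, without subculture. Prioritize this if the media disagree, as M9's resemblance to the gut has only modest support.
6. Replicate across days and judge each strain on its highest survival. Matching the parent is no reassurance if both multiply.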